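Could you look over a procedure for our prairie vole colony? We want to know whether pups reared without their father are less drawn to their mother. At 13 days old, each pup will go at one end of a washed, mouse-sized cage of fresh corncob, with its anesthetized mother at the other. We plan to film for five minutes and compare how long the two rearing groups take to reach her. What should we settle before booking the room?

Settle the bedding first. In C57BL/6J mice of this age, bench experience is that most pups freeze on entirely clean bedding instead of approaching their anesthetized mother. Voles may behave differently, but if yours freeze too, long latencies could hide a rearing effect or be mistaken for weak attraction.

Take normally reared pups from several litters and, in one session, randomly assign littermates to clean corncob or to 30 cc of their own soiled home-cage bedding mixed with 100 cc of clean corncob. That recipe is workable in mice, although its advantage rests on experience and the ratio may not be the best. Test each pup alone with its mother for five minutes, keeping the animals warm. Clean and dry the cage and replace the bedding between pups. Score immobility separately from approach, here and in the main experiment.

Should the voles approach well on both floors, keep your clean one. Freezing on both calls for another look at the bedding before you try longer trials. Adopt the mixture for both rearing groups if it reduces freezing.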